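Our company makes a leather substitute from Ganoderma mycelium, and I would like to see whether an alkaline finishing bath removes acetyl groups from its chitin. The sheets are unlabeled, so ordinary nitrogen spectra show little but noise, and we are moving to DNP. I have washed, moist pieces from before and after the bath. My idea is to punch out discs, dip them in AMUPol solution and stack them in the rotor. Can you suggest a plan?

Grind the discs in the radical solution. Dipping or prolonged soaking can leave mycelium entirely unenhanced, probably because the radical stays outside the tightly packed wall polymers.

For each 5 mg, add 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume) and grind for 10–15 minutes. Before attempting nitrogen spectra, measure the carbon microwave on/off ratio at 99–105 ppm, near 100 K. Roughly 30 is a tentative target, since experience across fungi is thin. If glycerol is well enhanced but these wall peaks are not, regrind.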